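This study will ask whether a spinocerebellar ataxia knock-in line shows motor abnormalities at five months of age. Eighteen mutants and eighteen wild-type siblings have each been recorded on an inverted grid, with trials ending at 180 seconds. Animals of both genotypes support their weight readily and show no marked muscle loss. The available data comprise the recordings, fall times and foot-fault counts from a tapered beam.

A masked scorer will count episodes in which both hindpaws disengage while the forepaws remain attached. Higher rates per minute hanging will provisionally indicate better function. These episodes will never enter error totals, because healthy climbers may produce many times more than ataxic mice, even when fall times match. Missed grasps and fall-producing slips will be listed separately.

Immobility bouts will be counted and timed, with increases indicating impairment. Because bouts are short, we will pilot a one-second minimum.

As validation is limited, we will reconsider our interpretation if releases correlate positively with beam faults within genotype.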